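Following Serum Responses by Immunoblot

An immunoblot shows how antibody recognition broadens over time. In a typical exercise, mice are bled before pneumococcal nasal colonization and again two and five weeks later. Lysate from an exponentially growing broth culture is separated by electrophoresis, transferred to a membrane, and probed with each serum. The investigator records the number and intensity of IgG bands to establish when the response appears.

A blot can reveal antibodies only to antigens present on the membrane. In the nose, pneumococci live in aggregates and biofilms, and carriage sera tend to recognize biofilm lysate more strongly than broth lysate. A nearly blank lane may thus conceal an established response.

Prepare two lysates from one strain, having confirmed with crystal violet that it forms substantial biofilm. Weak formers offer little advantage. For the first, collect the washed adherent layer of an undisturbed 24-hour dish culture. For the second, harvest broth cells at an optical density of 0.3–0.5. Lyse them identically, measure protein by BCA, and load equal amounts in neighboring lanes. Verify transfer with a total-protein stain.

Probe a pair of lanes with every bleed, using the same dilution and an unsaturated exposure. Subtract the corresponding pre-colonization signal and report both results. Call a time point negative only when neither lane shows a gain.

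Support for this approach comes from few strains, so let the paired lanes establish the gap for yours. The cultures also differ in age, and claims about particular proteins require purified antigens.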